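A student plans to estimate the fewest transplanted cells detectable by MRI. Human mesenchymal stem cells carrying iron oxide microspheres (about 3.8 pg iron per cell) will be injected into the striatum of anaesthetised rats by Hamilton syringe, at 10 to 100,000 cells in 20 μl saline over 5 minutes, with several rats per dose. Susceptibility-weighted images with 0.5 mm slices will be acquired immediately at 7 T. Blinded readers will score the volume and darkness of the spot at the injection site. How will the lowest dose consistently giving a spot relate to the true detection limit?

I start with what makes a dilution series work for iron-labelled cells. In a uniform gel, the label is the only thing disturbing the field, so a dark spot means cells. A freshly punctured brain lacks that clean background. The needle tears small vessels and may introduce air, and susceptibility weighting at 7 T is very sensitive to both deoxygenated blood and bubbles. Delivering 20 μl into a rat striatum adds further tissue disruption.

Is that enough to matter? Ten cells carry 38 pg of iron, and 1,000 carry 3.8 ng. Just 0.1 μl of blood contains roughly 50 ng. Haem iron is far less magnetic than iron oxide, and fresh blood takes time to deoxygenate, so I should discount it heavily. Even then, I roughly estimate that such a small bleed could rival hundreds to a couple of thousand cells. That is negligible beside 100,000 cells, but it could overwhelm the lowest doses, and it sits exactly where the readers will look.

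I notice that there is no cell-free injection. Readers could therefore agree perfectly that a spot is present without being able to tell what caused it. I would expect spot size and darkness to fall with dose and then level off at the injection artefact.

So the lowest dose consistently giving a spot will probably be misleadingly low, quite possibly the 10-cell dose, and will overstate the sensitivity. I would add identical injections of saline and, ideally, unlabelled cells, then define the limit as the lowest dose reliably distinguishable from those controls. My rough expectation is hundreds to thousands of cells, although the controls must establish it. I would confirm the cells in sections by their microspheres and look for red cells along the track, since Prussian blue will not reveal fresh bleeding.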